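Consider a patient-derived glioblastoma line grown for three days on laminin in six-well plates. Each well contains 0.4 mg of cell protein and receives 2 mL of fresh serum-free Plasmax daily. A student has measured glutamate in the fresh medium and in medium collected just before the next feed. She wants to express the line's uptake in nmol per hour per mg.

At 100 µM, each well receives 200 nmol. With uptake rate q, consumption after t hours is approximately the smaller of 0.4qt and 200.

Such cultures can reach that ceiling within 3 hours, leaving about 21 hours near zero. The endpoint calculation then returns 200/(0.4 × 24), or about 21 nmol/h/mg, which reflects supply alone. Clearance in 3 hours actually requires about 167.

She should therefore sample at 0, 0.5, 1, 2 and 3 hours, correct against cell-free wells, and fit only the linear portion: q = fall in µM/h × 2/0.4. Findings differ between laboratories, so she should also use this curve to confirm depletion.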